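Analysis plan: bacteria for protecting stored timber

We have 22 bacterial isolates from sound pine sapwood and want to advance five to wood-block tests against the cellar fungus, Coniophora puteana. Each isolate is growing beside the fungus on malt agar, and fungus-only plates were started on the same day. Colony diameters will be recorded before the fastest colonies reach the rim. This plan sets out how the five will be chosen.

Selection will rest on fungal survival as well as diameter. A stunted colony may resume growth once the bacterium is gone, while a wide one may have died after spreading.

The design will be extended to a second fungal strain, since killing can be strain-specific, and to a non-antagonistic bacterium, since even an inactive neighbor reduces growth. Every pairing will have three plates.

Inhibition will be 100 × (C − T)/C, where C and T are diameters alone and in coculture. We will then move an equal-sized mycelial plug from every plate, controls and weak inhibitors included, to fresh agar, sampling a consistent position clear of bacteria. When control plugs have grown well, vitality will be calculated as 100 × treated regrowth/control regrowth, excluding the plug. Plugs yielding bacteria will be flagged because continued suppression can resemble death.

Priority will go to isolates that abolish or sharply reduce regrowth of one strain and inhibit the other beyond the inactive bacterium's level. Other killers and the strongest reversible inhibitors will complete the five, subject to identity and safety checks. The blocks will test which type protects wood better.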